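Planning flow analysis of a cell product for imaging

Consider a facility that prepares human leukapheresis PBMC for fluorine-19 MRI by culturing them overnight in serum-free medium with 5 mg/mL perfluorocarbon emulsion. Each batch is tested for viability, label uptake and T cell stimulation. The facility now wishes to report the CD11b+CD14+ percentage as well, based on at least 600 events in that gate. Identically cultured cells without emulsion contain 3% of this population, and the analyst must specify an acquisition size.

Plan for labeled monocytes to appear at only 5–12% of their frequency in the matched control, and test their recovery as a separate quality attribute. The customary two- to fourfold allowance cannot cover so large a decline. It can occur despite ultra-low-attachment vessels and scraping, and in batches that pass all three existing tests.

Until local data exist, the requirement is:

Live events = target count / (control fraction × 0.05)

Here, 600 / (0.03 × 0.05) gives 400,000 events, whereas assuming unchanged composition gives only 20,000. Dividing by viability and by the fraction retained through staining and gating gives the number of cells to stain.

The factor has a narrow evidence base and does not apply to lymphocytes or total CD11b+ cells. Each facility should establish its own from paired cultures of several donors, choosing a value slightly below the lowest ratio observed.

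Recovery is assessed by comparing absolute monocyte yields. Staining a cold EDTA rinse tests for retention on the vessel, while CD33 with HLA-DR reveals monocytes that have lost CD14. Where cells are physically absent, additional events cannot make the remainder representative.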